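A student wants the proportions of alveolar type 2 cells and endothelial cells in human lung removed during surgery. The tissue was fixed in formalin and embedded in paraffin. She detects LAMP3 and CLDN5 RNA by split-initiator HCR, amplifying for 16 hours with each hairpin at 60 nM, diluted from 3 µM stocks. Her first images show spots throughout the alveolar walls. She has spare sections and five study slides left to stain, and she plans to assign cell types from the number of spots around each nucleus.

**Question 1. Why might her proportions be wrong, and which change should she try first?**

Some spots may not represent RNA. During a long incubation, surplus hairpins probably adhere to tissue or assemble without a trigger, pushing negative cells over the threshold. Ending the reaction sooner also weakens genuine spots, which must outshine lung autofluorescence. She should try a tenth of the concentration, 6 nM per hairpin, and still amplify overnight.

**Question 2. How does she choose the concentration and carry out the amplification?**

The reported benefit is unquantified and comes from one group. She therefore tests 6, 20 and 60 nM on consecutive sections, with a no-probe control at every level. One more section receives no hairpins, which separates the tissue's own glow from unwanted amplification. She picks the lowest level at which known positive cells remain detectable.

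For five slides at 6 nM, each stock volume is 6 nM × 500 µL ÷ 3,000 nM, or 1 µL. She heats the four hairpins in separate tubes for 90 seconds at 95 °C, then gives them 30 minutes in the dark at room temperature while the probed sections equilibrate in amplification buffer. She combines them with 496 µL of buffer and incubates 100 µL under each coverslip for 12 to 16 hours, again dark and at room temperature. Washes of 5, 15, 15 and 5 minutes in 5× SSC with 0.1% Tween 20 precede nuclear staining, autofluorescence quenching and mounting.

**Question 3. How does she classify cells, and what can she claim?**

She discards cells visible in a dye-free channel, counts spots inside expanded nuclear boundaries, and thresholds each marker at its distribution's upper tail. The images should confirm plausible shapes and few double positives. She can then report cell proportions. Absolute molecule counts are unvalidated under these conditions, so for those she should also test 60 nM for 45 to 90 minutes, reporting integrated intensity if spots stay merged.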